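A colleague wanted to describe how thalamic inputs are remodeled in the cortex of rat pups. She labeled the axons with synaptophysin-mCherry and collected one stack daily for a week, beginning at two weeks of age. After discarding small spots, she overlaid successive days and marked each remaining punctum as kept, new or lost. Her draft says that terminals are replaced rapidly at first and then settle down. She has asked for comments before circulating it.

She should replace the turnover figure with net density change and study individual terminals in fast time-lapse recordings. Developing presynaptic puncta can relocate, split and merge over minutes, and her overlay reads a relocation as two events. Discarding small spots does not prevent this, since large ones are mobile as well. The apparent settling could simply reflect puncta traveling less with age.

The reanalysis has three steps.

1. Identify a common volume using blood vessel shadows. Restore the small spots and count in 3D with unchanged settings, initially accepting diameters of 0.5–5 µm.
2. Remove sessions in which bone encroaches or mean punctum intensity shifts, because either can imitate a density change.
3. Obtain density D as count/volume and net percentage change as 100 × (D₂ − D₁)/D₁. Bin over three days if needed, inspect each field before pooling, and account for fields from the same rat. A flat curve can conceal balanced gains and losses.

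The additional experiment has four steps.

1. Image each age at 30-second intervals for up to half an hour.
2. Build 3D tracks. Try 0.1 µm/s as the threshold for a moving step, verifying that it lies above the jitter of stationary spots.
3. Set a size boundary from a Gaussian mixture of diameters, and give the fraction of each class moving within a fixed period, such as five minutes. For mobile spots, give speed, path length per movie minute and net displacement per movie minute.
4. Express splitting and merging separately, each as 100 × events/(puncta × minutes).

This advice rests on limited evidence from mouse callosal axons, and the inflation of daily rates has not been quantified. Her recordings will show whether rat thalamic puncta move beyond her overlay tolerance. She would also need a postsynaptic label before describing the moving spots as synapses.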